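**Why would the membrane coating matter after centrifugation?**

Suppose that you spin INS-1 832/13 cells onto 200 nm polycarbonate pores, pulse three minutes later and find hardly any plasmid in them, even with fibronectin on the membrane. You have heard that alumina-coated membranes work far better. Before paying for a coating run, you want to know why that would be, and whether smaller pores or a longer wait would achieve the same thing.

**What happens.** Pulsed within minutes of a spin, these cells take in very little plasmid from bare, PVP-coated or fibronectin-coated polycarbonate. A thin film of alumina increases delivery dramatically.

**Why it happens.** The benefit comes from the alumina surface itself. Narrowing of the pores doesn't account for it, because coated 300 nm pores also outperform bare and PVP-coated 200 nm ones.

How the surface helps is unsettled. Cells allowed to settle spread out singly on alumina, whereas on bare or PVP-coated plastic they clump within five hours. They may therefore adhere better early on and seal the pores more tightly. Alternatively, plasmid may pass more easily along an alumina-lined pore. Nor is slow attachment a proven reason for fibronectin's poor showing. Fibronectin is reasonable in a working protocol that cultures cells on it for hours, but you can't count on a wait to repair a failing one.

**What to do.**

1. Select PVP-coated membranes with a nominal pore size of 200 nm and porosity near 0.6%. Sparser pores reach fewer cells, and 300 nm pores transfect fewer and kill more.
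2. Grow about 12 nm of alumina on them by atomic layer deposition at 90 °C.
3. Centrifuge the cells onto the coated membrane for one minute at 200g.
4. Place it on Milli-Q water containing 0.2 mg/ml plasmid, and set a 0.5 mm gap between the electrodes.
5. Pulse at 28 V and 40 Hz, with a 200 µs width, in two trains of 40 seconds.
6. Verify uptake at once by flow cytometry of YOYO-1-labelled plasmid, with the old membrane and an unpulsed sample as controls.
7. Check expression and absolute cell number at 48 hours, expecting fewer cells than in an untreated culture.

The remedy works in these cells whichever explanation is right, so pay for the coating run.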